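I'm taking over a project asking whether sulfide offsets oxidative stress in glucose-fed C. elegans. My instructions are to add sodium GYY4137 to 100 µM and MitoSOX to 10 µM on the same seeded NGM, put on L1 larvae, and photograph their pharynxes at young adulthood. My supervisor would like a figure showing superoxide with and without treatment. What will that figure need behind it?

The red light in these pictures comes from probe that survives on the plate, enters the worm and becomes oxidized. Brightness therefore depends on working dye as well as on superoxide. Sodium GYY4137 can quench MitoSOX right on the plate, probably leaving the animals short of usable probe. I could get a convincing figure even if superoxide never changed.

So my first plates will have bacteria but no worms. I'll make donor and vehicle versions, each with and without MitoSOX, keeping the glucose, order of addition and incubation the same as planned. After subtracting each no-dye blank, I'll count any loss of signal with donor as interference.

In that event I'd try treatment first, then a wash, then dye on fresh donor-free plates. A few vehicle animals would meet the donor briefly before washing, to reveal carryover. I can't assume this rescues the measurement, because donor may remain inside worms and its effects may wear off.

I'll pour the worm-free plates first. If they fail, the figure waits for a validated staining procedure or independent sensor.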